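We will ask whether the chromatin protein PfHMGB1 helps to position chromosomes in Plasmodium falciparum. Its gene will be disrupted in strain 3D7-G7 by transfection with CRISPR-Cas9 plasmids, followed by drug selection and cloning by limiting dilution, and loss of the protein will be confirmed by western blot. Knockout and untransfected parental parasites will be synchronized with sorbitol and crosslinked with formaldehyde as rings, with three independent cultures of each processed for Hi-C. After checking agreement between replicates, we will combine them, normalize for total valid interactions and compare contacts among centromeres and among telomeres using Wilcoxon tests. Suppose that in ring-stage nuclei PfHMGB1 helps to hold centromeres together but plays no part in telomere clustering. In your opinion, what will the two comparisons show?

Hi-C counts how often two loci are close enough to be crosslinked and ligated. Clustered centromeres appear as spots of high contact between chromosomes, with 91 possible pairs among the 14 centromeres, and clustered telomeres give similar signals between chromosome ends. Comparing synchronized rings is appropriate because this organization changes through the blood cycle, and checking three cultures before pooling guards against one poor preparation driving the result.

The point most worth weighing is whether a real loss at centromeres could create an apparent change at telomeres. Scaling to total valid interactions makes each value a share of the library, so when some contacts fall, the others rise. For this to matter, centromere-to-centromere contacts would have to make up a substantial part of the total. They are only a very small fraction, since most valid pairs join nearby sites on the same chromosome and the centromeric regions cover little of the roughly 23 Mb genome. Even losing them entirely would barely move the scaling factor.

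A physical knock-on effect is also unlikely to be large. Centromeres generally lie hundreds of kilobases or more from chromosome ends, with flexible chromatin between them, and telomeres have their own heterochromatin-based associations at the nuclear periphery. Loosening one cluster need not disperse the other.

I therefore expect the two comparisons to separate the roles as intended. Contacts among centromeres will be lower in the knockout than in the parent, and the Wilcoxon test should detect this as a consistent shift across centromere pairs. Some clustering may remain, because PfHMGB1 only helps to hold them together. Contacts among telomeres will stay close to parental levels, with no meaningful loss of clustering.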